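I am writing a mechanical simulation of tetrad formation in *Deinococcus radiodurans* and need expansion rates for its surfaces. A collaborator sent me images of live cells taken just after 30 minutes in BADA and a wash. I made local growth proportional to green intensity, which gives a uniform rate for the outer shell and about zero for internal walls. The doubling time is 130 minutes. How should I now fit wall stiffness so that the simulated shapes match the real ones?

Images like these arise from dye incorporation, which tracks growth only where the probe labels the wall. In live *D. radiodurans*, BADA largely misses the septa even though they grow. Your zero is therefore unsupported, and a fitted stiffness would absorb the error.

Get the rates from lengths first. Ask your collaborator to add 15 µM Nile Red halfway through labeling and check for red-only septa, since evidence for this pattern is still sparse. They should image separate aliquots after washing and after one doubling, choosing symmetric, newly separated pairs without ingrowth.

Measure a single cell's green wall and red-only septum initially. Later, measure the green and red-only arcs around a daughter pair, ignoring the newest septum. For ellipses with semi-axes a and b, each arc is ∫√(a²sin²t + b²cos²t) dt over its parametric angles.

For each region, use ln(final length ÷ initial length) ÷ elapsed time as the average linear expansion rate. This assumes normal doubling and a label that stays in place. Expect two positive rates, and fix them before fitting stiffness.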